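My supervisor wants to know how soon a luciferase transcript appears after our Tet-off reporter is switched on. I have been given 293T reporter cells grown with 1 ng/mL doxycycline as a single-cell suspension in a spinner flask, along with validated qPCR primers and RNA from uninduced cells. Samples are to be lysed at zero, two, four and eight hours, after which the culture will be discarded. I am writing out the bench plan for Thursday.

The standard move is to wash the doxycycline away, and its weakness is that washing can unsettle attached 293T cells. That matters when a monolayer has to keep supplying medium for days, since the accumulated yield tends to drop and vary more. For that kind of job at 1 ng/mL, draining and refeeding would be my default.

These cells, however, live in a spinner, and the experiment ends after eight hours. Nothing can peel off, and there are no later harvests to protect. What I need is a sharply defined starting time, which washing helps to provide.

On Thursday I'll pellet the cells gently, wash them twice with prewarmed medium containing no doxycycline, and transfer them to a clean spinner. I will take the zero sample at the final resuspension and note how long the washes took. A control portion will get identical handling with doxycycline present throughout. At each time point I'll lyse equal cell numbers, then normalize luciferase RNA to a reference transcript and look for the first clear rise above that control.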